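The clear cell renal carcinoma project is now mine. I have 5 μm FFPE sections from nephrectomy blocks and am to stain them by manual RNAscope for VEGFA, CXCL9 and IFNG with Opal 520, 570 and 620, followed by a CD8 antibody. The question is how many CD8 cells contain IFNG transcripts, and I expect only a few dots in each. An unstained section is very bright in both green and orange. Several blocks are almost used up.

The usual move would be to bleach the background during pretreatment, but alkaline peroxide before hybridization impairs staining, probably by degrading the target RNA. A cell with only a few IFNG transcripts could then read as negative. Bleaching finished slides would put the Opals at risk. I will use the gap between amplification and detection, when the assembled trees can withstand the treatment and neither HRP nor dye has been applied.

1. I will pretreat normally, including target retrieval and protease. The kit's peroxide block is a different step and keeps its place.
2. I will hybridize the probes and run AMP1, AMP2 and AMP3 with their standard washes.
3. I will dip the slides briefly in PBS.
4. I will set them flat in a clear dish of newly made 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, and leave it on a white lightbox for 30 minutes.
5. I will wash thoroughly with sterile deionized water, followed by wash buffer, so that residue cannot impair the HRP.
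6. I will take each channel in turn through its HRP reagent, Opal dye and HRP blocker.
7. I will stain for CD8, counterstain and mount.

This order has only qualitative support, from automated staining. It should carry over to my manual run because the amplification is the same, but I need to check before touching the scarce blocks. From a plentiful block, I will stain adjacent sections for POLR2A and dapB, each with and without the bleach, and measure background and spots per cell under identical imaging settings.

I will proceed if the tissue is darker, POLR2A counts are maintained and dapB is essentially empty. Should counts decline, I will reduce the bleaching time while leaving the step after AMP3. If the dots prove clear without it, I will leave it out.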